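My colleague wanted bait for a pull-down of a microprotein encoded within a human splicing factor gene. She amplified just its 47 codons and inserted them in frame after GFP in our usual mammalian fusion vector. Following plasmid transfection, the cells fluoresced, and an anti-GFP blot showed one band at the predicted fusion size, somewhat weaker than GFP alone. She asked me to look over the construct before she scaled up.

Go ahead with the pull-down using this plasmid. Leaving out a gene's upstream sequence is a concern when an internal small ORF must initiate at its own start codon behind a short vector leader. Ribosomes may then pass that start, leaving abundant mRNA but no visible protein, and restoring the native leader is worth testing.

In her construct, the microprotein follows GFP in the same frame. Ribosomes initiate at the vector's established GFP start and reach the insert by elongation. They never have to recognize the small ORF's start, and the full-size band shows that the fusion is being made. Adding native leader variants would not help her choose a bait.

She should run GFP alone in parallel, adjusting the DNA amounts to give similar bait levels, since fusions often accumulate less than free GFP. She should also wash both samples identically, save input fractions, and repeat with independent transfections. Because GFP is much larger than the microprotein, promising partners deserve confirmation with a smaller tag.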